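A chemical handle is useful only if something can reach it. Put a few biotins on a nanoparticle, on tethers no longer than its dense polymer coat, and even excess streptavidin can leave most particles empty. Neighbouring chains probably bury the biotins. Judge their number by what binds, and you will undercount them. Now take a problem from hearing research.

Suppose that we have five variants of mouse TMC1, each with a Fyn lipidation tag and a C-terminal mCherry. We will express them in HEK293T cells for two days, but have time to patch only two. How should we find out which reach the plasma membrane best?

The customary answer, surface biotinylation, also relies on one kind of handle, and sheltered handles go uncounted. Here they are extracellular lysines, probably tucked against the membrane or held in a salt bridge, much as the biotins seem lost in their coat. We could reject a well-delivered channel.

Tagged mouse TMC1 does label weakly at the surface, although human TMC1 and mouse TMC2 label well. So use confocal imaging. Coexpress the membrane marker EGFP-CAAX, include surface-targeted and ER-retained controls, and choose cells blind. Calculate the fraction of marker intensity overlapping mCherry, a thresholded Manders coefficient, and average across independent transfections, calling small differences ties. Confirm your two leaders by blotting isolated plasma membranes, normalized to Na/K-ATPase.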